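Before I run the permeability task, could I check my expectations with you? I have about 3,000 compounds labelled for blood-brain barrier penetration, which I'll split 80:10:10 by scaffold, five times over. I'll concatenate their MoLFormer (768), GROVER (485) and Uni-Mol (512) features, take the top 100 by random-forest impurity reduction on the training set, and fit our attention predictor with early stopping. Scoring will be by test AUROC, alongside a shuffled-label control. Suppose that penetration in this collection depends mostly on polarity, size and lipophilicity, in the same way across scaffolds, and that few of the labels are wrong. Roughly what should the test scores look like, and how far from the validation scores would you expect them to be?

Polarity, size and lipophilicity are broad properties that all three representations should encode well. If they act the same way across scaffolds, a scaffold split asks for little real extrapolation, and clean labels leave a high ceiling.

I do pause at keeping only 100 of 1,765 features, since that discards about 94% of them. It would hurt if the signal were spread thinly over hundreds of independent dimensions, or depended on rare substructures. Here it lies along roughly three directions, each reflected in many correlated features, and the forest will favour exactly those. Distances between molecules will change, but you only need to preserve what predicts penetration, and 100 features should be ample. Selection uses only the training set, so it won't inflate the held-out scores.

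Each validation and test set has about 300 compounds, which gives an AUROC standard error of roughly 0.02, or somewhat more with unbalanced classes or large scaffold families. Early stopping makes validation slightly optimistic, but choosing a stopping epoch allows little overfitting.

As a rough estimate, then, I'd expect mean test AUROC around 0.90–0.95, averaging about 0.00–0.02 below validation. Individual splits could differ by 0.03–0.05, with test sometimes coming out ahead. The shuffled-label control should scatter around 0.5, while the real model should score strongly across all five splits.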